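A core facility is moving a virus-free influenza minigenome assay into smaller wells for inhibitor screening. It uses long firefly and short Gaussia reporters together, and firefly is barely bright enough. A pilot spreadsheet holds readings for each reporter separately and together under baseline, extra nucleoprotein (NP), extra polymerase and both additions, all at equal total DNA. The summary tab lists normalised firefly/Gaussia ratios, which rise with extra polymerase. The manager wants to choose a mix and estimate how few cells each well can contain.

**1. The summary contains only ratios, whereas detection depends on light. Can it identify the right mix?**

It cannot. The summary reports R = (firefly together / Gaussia together) / (firefly alone / Gaussia alone). Raising polymerase without NP can depress output, especially from the longer template. If firefly alone falls steeply, R can climb while the screening wells get dimmer.

**2. How should the manager choose?**

For each mix, divide raw firefly in the two-reporter wells by its baseline counterpart, and require a reproducible increase. Polymerase and NP raised together is the leading candidate, even if NP alone did nothing, because an adequate supply may become inadequate as polymerase increases. That expectation rests on one system, so the facility's own readings must decide.

**3. How far can cell number be reduced?**

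Start from the chosen mix's measured firefly signal above background, allowing room to detect inhibition. A doubling of raw signal might permit roughly half as many cells, whereas a doubling of R justifies no reduction. Confirm the estimate with replicates in the smaller wells.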